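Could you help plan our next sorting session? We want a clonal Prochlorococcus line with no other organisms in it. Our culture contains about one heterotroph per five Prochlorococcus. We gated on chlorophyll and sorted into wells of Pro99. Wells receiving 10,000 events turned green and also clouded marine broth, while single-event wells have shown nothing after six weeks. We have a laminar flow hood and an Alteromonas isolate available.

This pattern arises because large sorts carry along some heterotrophs, which support growth, while a cell sorted alone loses that support. Sorting damage may contribute too. Antioxidants only partly replace living partners, and in pour plates contaminants probably swim to the colonies. I would grow your single cells on a membrane with Alteromonas underneath.

**Prepare the cultures.** Passage the Prochlorococcus while exponential, ideally until SYBR Green and pigment counts show under 10% heterotrophs. Have the Alteromonas at mid-exponential phase in marine broth.

**Make the base.** Boil sterile seawater with 0.3% low-melting-point agarose. At 45°C, supplement with Pro99 nutrients, fresh sodium sulfite (1 mM) and sodium bicarbonate (6 mM). At 35°C, stir in 100,000 helpers/mL. Give each 15–20 mL plate ten minutes or more to set.

**Spot and dry.** Use the cytometer just for counting, and dilute to 125, 250 and 500 cells/mL. At the last moment, place a 47 mm, 0.2 µm polyethersulfone filter on each plate and pipette twelve 10 µL spots. Leave them in the hood for 30–60 minutes, until entirely dry. Take most care here, because contaminants move and multiply in any remaining droplet.

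**Incubate.** Keep sealed plates upright at your normal light and temperature, away from bottom heat, alongside separate undiluted spots and pour plates. Expect dense growth within two weeks and colonies in four to six.

**Check the result.** At the lowest dilution, full recovery means 1.25 colonies per spot and about 29% empty spots. Much poorer recovery makes single-cell origin doubtful. Pick many into 200 µL of medium, and test 20 µL in 180 µL of marine broth for three days. Stain those that stay clear for chlorophyll-free cells, repeat after expansion, and replate any contaminated lines.

If only the controls grow, switch helpers. Some strains fail, and the gain over pour plating is unmeasured, so screen your pour-plate colonies too.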